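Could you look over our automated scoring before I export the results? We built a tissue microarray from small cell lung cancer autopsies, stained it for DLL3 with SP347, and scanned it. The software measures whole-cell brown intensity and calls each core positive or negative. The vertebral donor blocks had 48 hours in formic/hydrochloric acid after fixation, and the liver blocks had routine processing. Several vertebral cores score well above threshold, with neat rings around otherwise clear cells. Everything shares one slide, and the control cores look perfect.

Hold the export, because those rings may have been created by the acid. Prolonged strong-acid treatment can make negative cells membrane-positive with SP347 while dimming real expression. Whole-cell intensity cannot distinguish this from the granular cytoplasmic stain you want. Sharing a slide equalises staining conditions, but your routine controls never shared the acid bath.

Add decalcifier and duration to the array map. Have the software report membrane and cytoplasm separately, and confirm the patterns by eye. Override every membranous-only vertebral call with "indeterminate, possible decalcification artefact", regardless of score, and keep it out of both the positive and negative groups. Raising the threshold would not solve this and would lose weak true positives.

Look for undecalcified tumour from the same deposit. The donor's liver block is a fallback, though it represents another lesion.

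The evidence comes only from cell lines, so check your own process. Scan replicate negative, low and higher expressers given the same 48 hours beside formalin-only partners, and watch especially for rings appearing on the negatives.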